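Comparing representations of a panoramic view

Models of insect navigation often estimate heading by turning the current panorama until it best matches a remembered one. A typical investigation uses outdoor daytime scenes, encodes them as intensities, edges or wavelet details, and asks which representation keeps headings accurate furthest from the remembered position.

First build a fair baseline. Set sky pixels to zero in both panoramas, preserve all other intensities, and check that sky-to-terrain contrast decreases. Bright sky otherwise dominates raw pixel differences, whereas edge and wavelet-detail encodings discard uniform sky automatically. At 1°/px, the adjustment can raise pixels from near last place to equal edges and surpass wavelets.

Judge an encoding superior only when it outperforms these adjusted pixels. Include 0.5°/px, because wavelet gains depend on fine detail that smoothing removes. The ordering is not well established across environments and should be measured for each.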